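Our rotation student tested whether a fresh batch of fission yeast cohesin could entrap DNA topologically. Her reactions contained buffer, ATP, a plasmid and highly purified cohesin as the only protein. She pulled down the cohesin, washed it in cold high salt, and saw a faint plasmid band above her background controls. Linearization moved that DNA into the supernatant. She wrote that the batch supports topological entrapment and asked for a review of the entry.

Her reading is sound. Cold washes can mislead when cohesin and its loader are present together, especially if hydrolysis is blocked by an analog or a Walker B mutation. DNA then sits in a channel between the loader and Smc3, which retains circles and releases linear molecules even though loading is unfinished. Such reactions need a long incubation in warm, concentrated salt before they are scored.

Here, cohesin was the only protein in the reaction. With no loader, that channel cannot form, so there is no reason to add a warm incubation to remove it. The ordinary logic applies: survival in high salt argues against simple electrostatic binding, and release on cutting shows that retention depended on the DNA being closed. A faint band is also unsurprising, because cohesin loads inefficiently on its own.

She should divide recovered DNA by input, show the background controls alongside it, and make the routine check that cohesin stayed on the beads during digestion. Her protocol can stay as it is.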